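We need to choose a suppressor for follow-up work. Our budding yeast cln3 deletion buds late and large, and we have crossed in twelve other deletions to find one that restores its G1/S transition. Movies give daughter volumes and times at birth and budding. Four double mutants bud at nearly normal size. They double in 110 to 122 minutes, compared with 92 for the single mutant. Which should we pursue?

Budding volume arises from birth volume, growth rate and time in G1. Slowing growth over this range normally leaves size-matched timing almost unchanged, so cells can bud smaller while remaining just as delayed. Choose by minutes recovered. Bin daughters by shared birth size, subtract the cln3 median G1 duration from each double mutant's, and average across bins. Pursue strains whose shortening exceeds replicate variation. Because growth independence is only assumed in this background, check that cln3 timing stays the same on carbon sources giving similarly slow growth.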